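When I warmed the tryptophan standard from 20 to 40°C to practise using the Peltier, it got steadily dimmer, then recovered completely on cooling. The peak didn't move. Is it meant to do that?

Yes, that is exactly what tryptophan should do. Warming speeds up the processes by which the excited molecule loses energy without emitting light, so fluorescence falls smoothly. Losing roughly a third or somewhat more between 20 and 40°C is normal. The peak stays put because the tryptophan is fully exposed to water throughout, and the complete recovery shows that there was no appreciable bleaching.

When you move on to proteins, you will see the same effect as a sloping baseline. Unfolding usually adds an S-shaped change and a shift to longer wavelengths, which is often easier to see in the 350/330 nm intensity ratio. Keep today's trace as a reference for what temperature alone does.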